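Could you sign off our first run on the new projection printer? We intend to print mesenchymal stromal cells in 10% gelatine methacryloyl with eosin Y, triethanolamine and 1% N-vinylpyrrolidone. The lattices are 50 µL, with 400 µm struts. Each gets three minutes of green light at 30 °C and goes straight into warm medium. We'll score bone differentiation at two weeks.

Before I do, consider that your cells are bathed in a small reactive monomer and the exposure is brief. Holding a printed shape says little about how much has reacted. Whatever is left keeps reaching the cells until it diffuses out, probably more readily the warmer they are.

The known example is dimethylacrylamide, which can remain mostly free after a short cure and harms fibroblasts far less at 4 °C. Your counterpart is vinylpyrrolidone. I don't know that it behaves alike, but if so, early injury could masquerade as weak differentiation, however quickly you transfer the prints.

Test this in cast 50 µL gels first, because your ink will set in a chilled vat. Process one group as planned. Cure another at 4 °C, wash it twice for ten minutes in 3 mL of equally cold medium, and replace that before warming. Include cells chilled without ink to check cold tolerance. Stain immediately and on days one and seven, since death can be delayed. Better survival in the cold group would justify reworking the print process. Your kind of formulation does become stiffer when chilled before curing, which could itself shift differentiation, so time the chilling identically for every cold gel and measure the modulus of both groups.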